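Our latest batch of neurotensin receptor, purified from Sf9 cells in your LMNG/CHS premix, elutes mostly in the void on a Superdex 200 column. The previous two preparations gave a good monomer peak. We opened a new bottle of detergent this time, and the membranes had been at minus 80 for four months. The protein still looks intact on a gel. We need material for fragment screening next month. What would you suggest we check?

I'd suspect the new detergent bottle first, since undissolved CHS or a wrong concentration could cause aggregation. Four months at minus 80 is normally fine unless the membranes thawed, and an intact band doesn't show that the receptor is folded.

Check the bottle for haze or sediment, warming it to room temperature and mixing thoroughly, and confirm that its concentration matches the old one. Typical working levels are 1% LMNG with 0.1% CHS for extraction, and 0.01% with 0.001% for the column. Please send us the lot number and a photo of any precipitate so we can look into it.

The quickest test is to solubilize small portions of the same membranes with the new bottle and with the old lot or freshly made LMNG/CHS. Extract for one to two hours at 4 °C, spin at 100,000 g for 30 minutes, and compare by fluorescence SEC or small-scale purification. Include fresh membranes if available.

If only the new bottle fails, switch lots. If both fail, check ligand binding in the membranes and regrow if it's low. If both work, suspect overconcentration or ligand loss during purification, and run SEC before concentrating.

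Aggregated receptor rarely recovers, so start a fresh Sf9 expression now to protect next month's screen. Keep any stabilizing ligand present throughout purification, provided it won't block the site you're screening.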